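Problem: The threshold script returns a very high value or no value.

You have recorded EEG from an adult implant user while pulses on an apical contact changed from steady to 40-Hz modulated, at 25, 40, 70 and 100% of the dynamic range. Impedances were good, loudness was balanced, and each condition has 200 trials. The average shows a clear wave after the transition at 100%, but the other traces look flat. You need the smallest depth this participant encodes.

Likely cause: The script relies on the cortical change response, which most implant users show only at full depth. Shallower modulation is often still encoded, and a curve through one real point cannot locate a threshold.

Remedy: Look for the 40-Hz steady-state response in the modulated parts of the existing trials.

First, confirm that sampling was fast enough for each pulse artifact to end before the next pulse; otherwise, record again. Interpolate across the artifacts in the unfiltered signal from the opposite mastoid, referenced to Cz.

Next, rule out residual artifact, which can also test significant. Collect about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Unwrapped phase lag should rise by roughly 11–18° per hertz, equivalent to a neural delay of 30–50 ms. If it stays flat, report the participant as unmeasurable.

Finally, apply Hotelling's T² to the real and imaginary 40-Hz coefficients of two-second segments at each depth. The encoding threshold lies at or below the shallowest depth reaching p < 0.05. Flag any deeper failures, and keep the transition wave on record, since some users have weak steady-state responses despite clear change responses.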